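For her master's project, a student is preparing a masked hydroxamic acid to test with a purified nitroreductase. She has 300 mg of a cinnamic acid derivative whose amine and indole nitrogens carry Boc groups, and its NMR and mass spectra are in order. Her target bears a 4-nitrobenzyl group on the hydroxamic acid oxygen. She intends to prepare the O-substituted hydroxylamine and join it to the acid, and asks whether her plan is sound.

A hasty answer would reject a good route merely because the target is a nitroaromatic prodrug.

**Question 1. When does this route need replacing, and is this such a case?**

It needs replacing when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl, whose hydroxylamine is unstable. In that case, one makes the protected hydroxamic acid and alkylates it with the chloromethyl nitroimidazole, using sodium hydride in cold DMF. Her mask is 4-nitrobenzyl, however, and its hydroxylamine couples well. She should proceed as planned. Switching would bring the runaway hazard of sodium hydride in DMF and give up a guaranteed oxygen linkage.

**Question 2. How should she carry out the synthesis?**

First, she alkylates N-hydroxyphthalimide with 4-nitrobenzyl bromide and a mild base. Second, she removes the phthaloyl group with hydrazine and isolates O-(4-nitrobenzyl)hydroxylamine. Both operations belong in a fume hood, and she can skip them by buying the hydrochloride salt. Third, she couples the hydroxylamine to her acid with PyBOP and triethylamine in THF, allowing an extra equivalent of base if she uses the salt. A yield of roughly 60–90% is a fair expectation, which she should check on a small portion. Finally, she removes the Boc groups with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour at room temperature and purifies the product by reversed-phase HPLC.

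**Question 3. What should she establish before the enzyme assay?**

She should confirm the identity by LC-MS and NMR. The benzylic carbon was already bonded to oxygen in the reagent, so the route settles the position of the mask. The product should give no hydroxamic acid color with ferric chloride. She should also examine it by HPLC for unmasked drug, which could otherwise be mistaken for material released by the enzyme.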